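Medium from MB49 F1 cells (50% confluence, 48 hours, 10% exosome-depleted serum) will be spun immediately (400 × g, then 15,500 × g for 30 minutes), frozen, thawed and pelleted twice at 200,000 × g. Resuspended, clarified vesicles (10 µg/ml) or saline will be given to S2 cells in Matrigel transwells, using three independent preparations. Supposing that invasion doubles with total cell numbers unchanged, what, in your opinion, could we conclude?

Let's follow what could reach the pellet. Freezing would rupture any cells left in the medium, releasing material that could sediment with the vesicles. But we start with subconfluent cultures and remove cells and large debris before freezing. For debris to explain a doubling, we would probably need substantial death during conditioning, and nothing here suggests that.

Next we have the serum. Even after depletion, it contains proteins, lipoproteins and some vesicles that saline lacks. Our second pelleting removes most soluble carryover, so the residue would need to be quite potent to produce the whole effect. That is less likely than activity from the cells' vesicles, and unconditioned medium processed identically would check it.

Finally, freezing and hard pelleting can damage or clump vesicles. We remove large clumps by clarifying, and the losses would more likely weaken an effect than create one.

We can conclude that the vesicle-enriched fraction from F1 cultures, at 10 µg/ml, makes S2 cells about twice as invasive in this assay, and that increased cell number doesn't explain it. F1 vesicles are the likeliest cause, although we haven't identified the active cargo or separated greater motility from greater matrix degradation.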